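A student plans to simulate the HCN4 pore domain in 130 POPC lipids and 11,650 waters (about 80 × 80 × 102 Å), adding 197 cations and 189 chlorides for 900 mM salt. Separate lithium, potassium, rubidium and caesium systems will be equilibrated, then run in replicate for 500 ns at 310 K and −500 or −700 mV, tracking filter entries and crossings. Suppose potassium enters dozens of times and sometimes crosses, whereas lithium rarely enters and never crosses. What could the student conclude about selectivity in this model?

Your salt count works out: 189 ion pairs per 11,650 waters is about 0.90 M. The reservoir is finite, though, and lithium binds lipid oxygens more strongly than potassium does, so it is worth asking whether it simply runs short. At roughly one lithium per two to four lipids, the membrane would take up 30 to 65 of your 197 cations, leaving around 0.6 to 0.8 M. That reduces arrivals by about a third at most, whereas explaining a tenfold entry deficit would require losing around 90%. The bound charge also repels cations, but screening over roughly 0.3 to 0.4 nm limits its reach to a protein-surrounded mouth. Extensive LiCl clustering from poor ion parameters could remove more, but would be obvious in the trajectories.

Timing is the other consideration. Lithium diffuses about half as fast as potassium, yet a mouth a few ångströms across should still receive roughly hundreds of encounters in 500 ns. Its hydration waters exchange in around a nanosecond, also well within a run. Depletion and diffusion together might account for a two- to threefold difference in arrivals, but hardly dozens of entries against almost none. Crossings are much slower: an illustrative 1 pS conductance gives only about two per run at these voltages. Zero lithium crossings in one run therefore means little, and the entries carry more weight.

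The student can reasonably conclude that this model favours potassium over lithium for filter entry, with the crossings supporting poorer lithium permeation under these conditions. Reporting the free cation concentration away from the membrane would confirm adequate supply, and filter occupancy would show whether lithium is excluded or whether one tightly bound ion keeps others out. The result does not establish absolute impermeability or a numerical permeability ratio at physiological salt and voltage.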